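Anyone isolating astrocytes would expect beads sold for the purpose to capture just those cells. From juvenile mouse forebrain they also collect myelin-lineage cells, probably through a shared antigen. A second pass is unlikely to help, whereas a different marker does. Repeating a selection cannot separate things that both satisfy it.

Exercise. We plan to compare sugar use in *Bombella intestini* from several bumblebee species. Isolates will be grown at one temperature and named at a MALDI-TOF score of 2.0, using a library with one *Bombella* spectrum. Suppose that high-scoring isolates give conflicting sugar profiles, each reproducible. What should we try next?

Solution. The score, like the beads, may admit two populations, and rerunning it would admit them again. We could be mistaking differences between species for differences between strains. Here there is nothing to deplete, so each isolate needs an independent identification.

The precedent is *Streptobacillus*, where a thin library can reject distant relatives yet pass a sister species of roughly 89% genome identity. Even two positive diagnostic PCRs then secure only the genus. Laboratories' findings are mixed, and *Bombella* needs its own test. Build a *groEL*, *recA* and *gyrB* tree including type strains, resolve neighbouring branches by average nucleotide identity at 95–96%, and regroup the sugar profiles by confirmed species.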